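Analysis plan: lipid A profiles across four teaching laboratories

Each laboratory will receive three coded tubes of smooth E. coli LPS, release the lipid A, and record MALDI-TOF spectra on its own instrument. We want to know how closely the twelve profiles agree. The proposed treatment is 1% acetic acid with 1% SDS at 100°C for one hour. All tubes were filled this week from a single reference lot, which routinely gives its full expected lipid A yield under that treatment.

Release conditions become a concern when an untested strain enters a comparison. Its LPS may resist a treatment that suits its relatives, possibly because its core differs, and the spectrum can look clean while representing only part of the material. Such a strain calls for a gel check, followed by stronger hydrolysis and confirmation by another method if it resists.

Here, every tube holds the same lot, and that lot is already known to cleave under the proposed conditions. There is no strain difference to uncover, so we will use the standard treatment without a pilot or time course. Extra acid or heating would only risk damaging the lipid.

1. Each laboratory will dissolve equal masses of LPS in equal volumes of 1% acetic acid containing 1% SDS, and will prepare a reagent blank.
2. Operators will heat the capped tubes at 100°C for one hour, recording the actual temperature and duration.
3. They will dry the samples, remove SDS with acidified ethanol, and wash and collect the lipid A by one shared procedure.
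4. They will calibrate their instruments and acquire negative-ion spectra from three spots per tube, using the same matrix and mass range.
5. The analyst will exclude peaks found in the blanks, express each assigned lipid A peak as a fraction of the summed lipid A signal, and average the spots for each tube.
6. The analyst will inspect the spectra for phosphate loss (80 Da) and missing acyl chains. Since the starting material is identical, differences in these signals will be attributed to handling or instrument settings.
7. We will report the hydrolysis conditions and, for each major peak, the mean fraction and the standard deviations within and between laboratories.

Those standard deviations will serve as our measure of agreement.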